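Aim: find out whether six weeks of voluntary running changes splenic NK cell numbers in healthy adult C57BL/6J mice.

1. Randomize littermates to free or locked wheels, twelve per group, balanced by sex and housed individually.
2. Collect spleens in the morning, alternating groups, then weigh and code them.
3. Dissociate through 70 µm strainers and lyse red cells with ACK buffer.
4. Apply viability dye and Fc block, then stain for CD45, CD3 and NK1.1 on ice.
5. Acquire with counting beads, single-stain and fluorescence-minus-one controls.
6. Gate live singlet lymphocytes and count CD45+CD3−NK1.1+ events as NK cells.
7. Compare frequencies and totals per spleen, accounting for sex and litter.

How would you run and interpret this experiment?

Counting NK cells by NK1.1 requires a strain whose receptor is recognized by the antibody. The stain fails in strains such as BALB/c, but C57BL/6J mice carry the appropriate allele. Excluding CD3-positive events removes NKT cells and other NK1.1-bearing T cells, while Fc block and viability staining limit false positives.

The gate also admits type 1 innate lymphoid cells. That would matter considerably in liver or intestine, but conventional NK cells dominate this population in healthy spleen, so extra markers are unlikely to alter the answer. Splenic NK cells are readily released mechanically and tolerate routine ACK lysis, making enzymatic digestion unnecessary. Counting beads cannot correct for cells lost before they are added, but there is little reason to expect unequal losses between coded samples processed alike.

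Recent exercise can temporarily redistribute NK cells, and mice run at night. However, running is concentrated early in the dark period, so morning collection under ordinary lighting generally falls hours after the peak. Some influence of the last night may remain, but that is part of the habitual running state being studied. Alternating groups balances time of day, and individual housing with locked wheels matches isolation and much of the enrichment.

Running could also change spleen size or other lymphocyte populations, shifting NK frequency without changing NK number. The planned weights and absolute counts address this. A change in total per spleen answers the stated question, whereas a change in frequency alone points towards other cells. Neither would establish altered killing capacity or whole-body NK numbers.

The risk of a misleading result from these materials and steps appears low, and the experiment can go ahead as planned with fairly high confidence. A difference in totals should be read as an effect of six weeks of voluntary running on the morning splenic NK pool.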